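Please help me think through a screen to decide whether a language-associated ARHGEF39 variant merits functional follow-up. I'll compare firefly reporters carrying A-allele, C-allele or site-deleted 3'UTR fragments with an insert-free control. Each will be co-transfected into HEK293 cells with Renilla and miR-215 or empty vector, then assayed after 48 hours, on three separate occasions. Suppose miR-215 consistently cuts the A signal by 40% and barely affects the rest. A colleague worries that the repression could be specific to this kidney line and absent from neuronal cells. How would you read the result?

I would read this as allele-dependent repression by miR-215. The A allele provides a working target site, and the C allele behaves much like its deletion. The unaffected deletion and insert-free reporters tie the 40% drop to that site and argue against a general effect on luciferase or transfection.

Could the kidney line be responsible? That would require something peculiar to HEK293 cells to distinguish two sequences differing by one base, and only when miR-215 is added. Altered pairing with the miRNA explains this far more simply, and it relies on Argonaute machinery that neurons also have. You supply both the miRNA and its target, and both alleles share the same cellular background. Neuronal miR-215 levels and RNA-binding proteins could affect how much repression occurs naturally, but that is a question for the follow-up you are deciding whether to do.

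Your colleague's worry does not change that decision. The variant passes the screen, so go on to test whether endogenous ARHGEF39 expression differs by allele in neural cells.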